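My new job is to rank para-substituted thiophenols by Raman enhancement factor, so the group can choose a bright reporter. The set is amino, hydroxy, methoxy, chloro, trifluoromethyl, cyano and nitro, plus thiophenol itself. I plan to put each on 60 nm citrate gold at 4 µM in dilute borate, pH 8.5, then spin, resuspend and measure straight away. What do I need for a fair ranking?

Each intensity will come from the molecules on whatever gold remains in the laser's path, weighted by the local field they experience. An enhancement factor divides that signal per molecule by the ordinary Raman signal per molecule. If I assume equal gold in every tube, I am assuming that every coating leaves the colloid intact.

Three of mine will not. Amino and hydroxy rapidly drop all of this gold out of suspension, and methoxy costs roughly four fifths of its plasmon absorbance after the spin. Being polar does not save them. Clumps can brighten a spectrum while sedimentation dims it, so those intensities would not be comparable with the rest.

I can sort the set beforehand by Hammett σp. These electron donors lie at −0.66, −0.37 and −0.27, below the dividing line near −0.2. The other five leave freshly coated particles dispersed, which I can confirm against solvent-treated gold at 539 nm.

I will rank only those five, and recommend whichever of the high-σp trio, nitro, cyano or trifluoromethyl, has the strongest usable band.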